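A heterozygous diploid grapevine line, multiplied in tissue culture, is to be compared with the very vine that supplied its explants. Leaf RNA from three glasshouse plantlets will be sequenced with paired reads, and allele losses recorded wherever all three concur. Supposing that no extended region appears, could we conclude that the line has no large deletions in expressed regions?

A mismatched parent is the usual concern, but the control here is the actual source vine. The weakness lies in an absolute entry requirement, which hides whichever true cases cannot meet it. Drug-pocket searches suffer similarly: a score threshold borrowed from soluble proteins excludes real receptor pockets, probably because other sites compete for the simulated probes.

In banana, plantlets can be chimeric or bear different deletions, so demanding concurrence can conceal even the majority deletion. We should suspect this in grapevine too, where an empty list might give false reassurance.

To settle it, compare each plantlet with the source vine on its own, keeping concurrence for point markers. Look for adjacent genes whose allele fractions shift from one half towards zero or one. Test two sites per region in genomic DNA from dozens of plants and several organs. A real deletion should skew the DNA too, whereas allele-specific expression should not.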